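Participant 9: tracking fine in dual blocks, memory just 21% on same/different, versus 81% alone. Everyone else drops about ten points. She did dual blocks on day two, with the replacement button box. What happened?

Almost certainly her same and different responses were swapped, most likely by the replacement box. Overload would push her towards 50%, whereas 21% means she was discriminating well and being scored backwards. Flipped, it becomes 79%, a smaller drop than the others show but plausible for one person. Tracking could be unaffected if it uses other buttons or another device.

Plug that box in, with the same orientation and script, press each button and see which codes get logged. Check anyone else who used it, too. If the codes are right, she probably reversed the mapping herself after the overnight gap, or day two loaded the other counterbalancing assignment, so check the session settings and ask her which button meant same.

Then look at her accuracy by block. About 20% throughout fits a consistent reversal, while a sudden change shows when the mapping switched. Make sure that timeouts or unrecognised presses aren't being scored as errors, since those could also produce 21%.

If you confirm the swap, recode her responses, document it and report the results with and without her. If you can't, exclude her dual data or rerun her. From now on, label the buttons and start every session with ten easy practice trials with feedback.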